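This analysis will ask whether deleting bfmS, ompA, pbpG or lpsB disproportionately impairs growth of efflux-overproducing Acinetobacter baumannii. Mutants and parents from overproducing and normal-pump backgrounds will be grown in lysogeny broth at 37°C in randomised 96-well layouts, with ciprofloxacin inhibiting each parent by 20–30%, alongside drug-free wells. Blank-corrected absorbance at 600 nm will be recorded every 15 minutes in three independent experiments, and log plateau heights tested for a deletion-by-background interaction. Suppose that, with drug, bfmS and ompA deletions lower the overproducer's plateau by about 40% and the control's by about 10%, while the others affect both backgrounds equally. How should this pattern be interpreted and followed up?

Let's put the numbers on the board. The overproducer retains 0.6 of its plateau and the control retains 0.9, so the interaction is 0.6 divided by 0.9, or about 0.67. Now we imagine that our conclusion proves wrong despite clean blanks and layouts, and ask what we missed.

One candidate is the conversion of cells into absorbance. Envelope mutations can change shape, and ciprofloxacin can cause elongation. But a deletion's general effect on scattering cancels between backgrounds, and a background's general effect cancels against its own parent. We would need an extra one-third loss of absorbance per unit biomass specifically in the overproducing mutants, for both genes. Absorbance tracks biomass better than it tracks cell number, and inhibition here is mild, so shape is more likely to adjust the effect than to create it. The lack of interaction for pbpG and lpsB, which also affect the envelope, adds some reassurance.

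The other candidate is dose, since the overproducer probably needs more ciprofloxacin for the same inhibition. Matching the effect on each parent is the sensible comparison, but a deletion that weakens efflux or raises influx could then expose the overproducer to much more drug. That would be a real vulnerability, and our drug-free wells help establish which kind it is.

We should read the pattern as a selective loss of growth yield when bfmS or ompA is deleted in the overproducer under ciprofloxacin, while pbpG and lpsB show no such selectivity. If the interaction persists without drug, it suggests reduced tolerance of pump overproduction itself; if it appears only with drug, it suggests compromised resistance or drug-stress tolerance. We would then complement both genes, remove or inactivate the pump to see whether the interaction disappears, and measure ciprofloxacin dose responses and accumulation. Endpoint microscopy and viable counts can confirm the size of the growth defect.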